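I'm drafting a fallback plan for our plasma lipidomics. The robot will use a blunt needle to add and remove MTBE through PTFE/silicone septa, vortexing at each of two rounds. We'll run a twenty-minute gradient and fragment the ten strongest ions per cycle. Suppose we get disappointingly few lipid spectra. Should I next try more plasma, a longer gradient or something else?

Before changing either, consider that your method perforates a protective film and then rinses it with solvent. Whatever such a film was covering can then leach into the sample.

Yours covers silicone, which releases polysiloxanes into MTBE. If those rank among your ten strongest ions, they will take scans from lipids, and you might wrongly blame scarce material or poor separation.

Look for peaks 74.019 Da apart in a blank given the full piercing and vortexing routine. Then repeat it with plain PTFE discs, which should cut them by upwards of a hundredfold. Change to a conical side-port needle at the same time, because yours can core the discs. They work without resealing if you keep vials near 4°C and avoid delays. Recount your lipid spectra under those conditions before altering anything else.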